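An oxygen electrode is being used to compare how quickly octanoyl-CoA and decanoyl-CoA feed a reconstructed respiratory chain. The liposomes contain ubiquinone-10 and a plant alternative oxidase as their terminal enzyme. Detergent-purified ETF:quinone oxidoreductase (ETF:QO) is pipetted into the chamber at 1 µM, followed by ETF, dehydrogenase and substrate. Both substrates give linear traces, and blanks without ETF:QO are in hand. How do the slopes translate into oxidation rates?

Each acyl-CoA oxidized supplies two electrons, and each oxygen molecule accepts four. Therefore, the acyl-CoA oxidation rate equals twice the blank-corrected rate of O₂ consumption.

An ATP signal would also depend on the membrane retaining protons. In that case, ETF:QO should be incorporated before detergent removal, because adding it afterwards can impair coupling from roughly 0.5 µM. Here the alternative oxidase pumps no protons and the readout is oxygen, so proton retention never enters the derivation. Keep adding ETF:QO directly, subtract the blanks, double the slopes and compare the substrates.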